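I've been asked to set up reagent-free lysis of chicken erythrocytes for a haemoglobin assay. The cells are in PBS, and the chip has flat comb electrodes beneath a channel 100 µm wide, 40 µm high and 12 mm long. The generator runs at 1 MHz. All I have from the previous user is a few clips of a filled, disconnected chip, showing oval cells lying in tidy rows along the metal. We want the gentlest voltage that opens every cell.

Those rows look like negative dielectrophoresis. In conductive buffer at this frequency, cells retreat from the finger edges to the weak field over the centres. With no tubing attached, nothing dislodges them, so their survival says little about the voltage needed when liquid sweeps them over edge after edge. I need a curve of minimum voltage against flow speed.

First comes the arithmetic. Speed is flow rate divided by cross-section, and mine is 0.004 mm². Pumping 21.6 µL/hr gives 1.5 mm/s, so a trip through 12 mm takes 8 seconds.

I'll give the flow at least 10 seconds to steady and make sure whole cells come out with the generator off. Still pumping, I'll switch on at my highest voltage and record both ends, wherever the channel broadens. I'll score after several transits, around 25 seconds, to let stragglers near the walls clear.

Success means that intact cells keep arriving while none leave. Previously stuck cells don't count, and I must inspect the combs to exclude trapping. Chicken red cells are nucleated, so I also need to distinguish freed nuclei from survivors. Switching off should bring whole cells back.

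After cooling, I'll go down roughly 1 V and repeat until some get through. The preceding setting is the threshold at that speed. Then I'll do faster flows, which will probably need more voltage, and record the geometry beside each result.

Heat could imitate success within a minute. I'll log outlet temperature, keep exposures brief, and throw out runs nearing 50 °C.

I can't assume that settings for mammalian blood transfer to bird cells, or that a narrow channel's speed limit applies to this wider one. Video can also miss rare survivors, particularly near the ceiling where the field is weaker. I'll count intact cells in the effluent before handing over a setting.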